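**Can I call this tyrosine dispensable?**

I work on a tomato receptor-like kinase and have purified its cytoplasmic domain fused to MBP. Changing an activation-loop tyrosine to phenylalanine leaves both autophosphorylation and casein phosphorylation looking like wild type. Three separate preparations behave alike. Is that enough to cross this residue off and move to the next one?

**Best answer**

So far you can say, provisionally, that the MBP fusion tolerates phenylalanine. Such a mutant can lose nearly all activity on GST while wild type works on either. MBP may be propping it up, and fresh preparations would all get the same help. Nobody knows how common this is or which tag is more faithful, so check yours before moving on.

Make wild type, mutant and kinase-dead protein with both tags in parallel. Remove the tag from a portion of each, remembering that folding history may persist. Run both of your assays at matched molarity, while product still accumulates linearly.

Within each format, subtract the kinase-dead rate from the other two rates, then divide mutant by wild type. Activity retained everywhere means that the substitution is tolerated. If formats disagree beyond your preparation-to-preparation scatter, report that, and look at aggregation, stability and loop phosphorylation.

To claim tolerance in tomato itself, rescue a null line using the native promoter, with a wild-type control at similar protein levels.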